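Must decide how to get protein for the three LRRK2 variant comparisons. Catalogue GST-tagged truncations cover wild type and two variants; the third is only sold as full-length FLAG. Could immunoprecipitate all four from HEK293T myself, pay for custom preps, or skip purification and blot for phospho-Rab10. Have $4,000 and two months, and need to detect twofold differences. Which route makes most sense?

I'd express all four as full-length proteins in HEK293T and blot for phospho-Rab10. It fits your budget, can resolve twofold differences, and captures variants such as R1441G whose activation is clear in cells but often missed in vitro.

Get matched constructs from MRC PPU Reagents or Addgene, or by mutagenesis, and sequence the whole plasmids. In six-well plates, cotransfect about 1.6 µg LRRK2 with 0.4 µg HA-Rab10 and lyse at 24 hours. Include kinase-dead D2017A, R1441G as a positive control, and wild type treated with 200 nM MLi-2 for 90 minutes.

Use fluorescent blots to measure pThr73 over total Rab10, accounting for LRRK2 expression, across four independent transfections. Run a lysate dilution series first, because saturation can hide a twofold change. Allow roughly $2,500 and six weeks.

If your claim concerns intrinsic catalytic activity, immunoprecipitate all four instead and assay against recombinant Rab8A or LRRKtide, normalising to recovered LRRK2. Choosing FLAG constructs now keeps that option open.

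Custom preps suit detailed kinetics but would probably exceed your limits. Avoid comparing GST truncations with full-length FLAG protein, since format alone could change activity more than twofold.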